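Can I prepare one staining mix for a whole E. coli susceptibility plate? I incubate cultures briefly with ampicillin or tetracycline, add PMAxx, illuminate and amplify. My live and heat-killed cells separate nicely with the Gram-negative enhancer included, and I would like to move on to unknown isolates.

Best answer: Choose the mix separately for each antibiotic. Following ampicillin, PMAxx with enhancer can erase even a resistant strain's signal, making it look susceptible. Your controls never meet the drug, so they miss this. Following tetracycline, susceptible cells can look resistant unless you include enhancer.

Treat known resistant and susceptible strains with each drug, and try no dye, dye only and dye with enhancer. Use the mix that silences only the susceptible strain, and repeat those exposed controls on every plate. The evidence is limited, so check your calls against broth microdilution.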